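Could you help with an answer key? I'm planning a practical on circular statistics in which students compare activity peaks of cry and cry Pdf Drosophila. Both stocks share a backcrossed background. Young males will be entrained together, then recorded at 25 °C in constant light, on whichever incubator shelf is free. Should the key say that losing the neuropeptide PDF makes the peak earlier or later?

Genetic background would be the usual concern, but your backcrossing takes care of that. I'm more interested in the free shelf, because it leaves the strength of a continuous stimulus to chance. If two groups respond differently to a stimulus, the gap between them depends on its strength, and any one setting can give a convincing answer that fails at another.

Your stimulus is light, which flies without CRY still see. The cry controls peak at nearly the same time in dim and bright light. For reasons that remain unsettled, cry Pdf flies don't: they can peak around seven hours after controls at 30 lux, and about as far ahead of them at 1,000. A key that says "later" could penalize a student who correctly analyzed flies from a bright shelf.

So the key should say that the direction depends on intensity, and the practical should let students test this. Divide the class among roughly 30, 300 and 1,000 lux, measured at the tubes, with about 30 flies per genotype at each. Have them fit a cosine to each fly's second day of constant light, since double-mutant rhythms fade after four or five cycles. They can then compare circular mean peak times at each intensity. Leave exact hours out of the key, as these vary among stocks and laboratories, and give credit for "earlier" or "later" only when the light level is stated.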